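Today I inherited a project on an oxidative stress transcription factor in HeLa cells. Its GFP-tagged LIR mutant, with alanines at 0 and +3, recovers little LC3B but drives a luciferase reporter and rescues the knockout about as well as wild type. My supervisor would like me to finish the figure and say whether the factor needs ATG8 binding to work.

Writing "ATG8-independent" now would mistake the loss of one partner for the loss of six. The remaining paralogs might still bind and keep the reporter running.

I need a deletion beside the alanine mutant, taking out the core and the flank after it. I will start with −1 to +8, unless that cuts a fold or localization signal. Those limits come from just one protein, so my own blots must justify them.

First I will swap the factor's GFP for FLAG. Then I will pull down wild type and both mutants using GFP fusions of all three LC3s and all three GABARAPs, with free GFP as background and p62 as the bait check. Nuclei must be well extracted. My score is eluted FLAG over input, divided by captured bait and scaled to wild type.

Once a normally expressed, localized and degraded mutant loses every interaction, I will repeat reporter and rescue with both. If only the deletion fails, I will check its DNA binding and whether single-paralog knockdowns hurt wild type more.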